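A membrane biologist would naturally assume that a "transfer-deficient" ATG2A mutant lacks only lipid transfer. But this protein also holds two membranes together, and limited evidence suggests that some such mutants tether poorly. Their failure in cells therefore can't be assigned to transfer alone. In general, a mutation named after one function can damage another that uses the same structure.

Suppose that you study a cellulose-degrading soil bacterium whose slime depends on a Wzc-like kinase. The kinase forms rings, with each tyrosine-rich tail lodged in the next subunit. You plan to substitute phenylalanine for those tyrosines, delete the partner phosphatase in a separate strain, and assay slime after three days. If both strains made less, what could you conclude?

Again, one altered structure may support two functions, so their losses would be confused.

| Part | ATG2A | Kinase |
|---|---|---|
| Intended loss | Lipid transfer | Tail phosphorylation |
| Possible extra loss | Tethering | Subunit contact |
| Tempting claim | Transfer is essential | Phosphate must cycle on and off |

You couldn't conclude that cycling is needed. Your two apparently opposite strains may be in the same state, since phenylalanine can imitate phosphorylation, probably by breaking a contact made by the free hydroxyl. Whether it does so in this organism needs testing.

Unlike the ATG2A case, there is a ready way round the shared structure. Keep the tail and change the catalytic Walker A lysine to alanine. Don't delete the kinase, which export may need. Compare this strain, the phosphatase deletion and their combination with the parent, blotting for kinase and phosphotyrosine. If the dead kinase makes more slime and the double matches it, phosphorylation inhibits production. If it too makes less, cycling remains possible, but first exclude protein loss and impaired nucleotide binding.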